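Can you spin blood too hard? If you are measuring the plasma lipid sphingosine 1-phosphate, you can. A moderate spin removes platelets, which inflate the reading. A long, hard one lifts it slightly again, possibly because packed red cells release the lipid. So an improvement you see at low settings needn't continue at high ones, where another process may enter.

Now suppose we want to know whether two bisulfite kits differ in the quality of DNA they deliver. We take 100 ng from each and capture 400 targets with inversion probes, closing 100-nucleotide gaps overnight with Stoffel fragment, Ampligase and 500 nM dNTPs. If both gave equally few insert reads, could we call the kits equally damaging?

Think of nucleotide concentration as our centrifuge dial, with empty and chimeric circles as the intruding process. The mechanisms differ, and our penalty can be much larger. Capture could fail with both kits, hiding a real difference, so we couldn't call them equal.

In this reaction, more dNTP can mean fewer inserts, whatever you would predict from Km. We don't know why, and labs report mixed results, so check. Start at 5–50 nM for 16 hours near 50 °C, with 500 nM alongside. Choose by insert fraction and target coverage, and compare the kits under that condition, on the half or so of an unbalanced panel that may prove usable.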